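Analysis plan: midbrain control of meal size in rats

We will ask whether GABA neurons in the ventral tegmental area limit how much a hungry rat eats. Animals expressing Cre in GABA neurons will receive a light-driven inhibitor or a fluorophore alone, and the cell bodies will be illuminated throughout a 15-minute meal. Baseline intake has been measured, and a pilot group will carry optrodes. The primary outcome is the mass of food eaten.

We will use eNpHR3.0 and verify that suppression lasts before interpreting intake. In the corresponding mouse neurons, it can work for half an hour at about 10 mW, while eArch3.0 can weaken inside a minute. Choosing Arch for its current size could therefore hide a real effect on feeding. The mouse evidence is sparse, differs between laboratories and may not transfer to rats, so the pilot must establish persistence.

Units will qualify if one-second pulses, spaced by ten seconds, lower firing by more than 95% of label-shuffled differences. Qualification says nothing about duration.

We will then apply 532 nm light at about 10 mW for 15 minutes and compute 100 × illuminated firing / unilluminated firing, matched for feeding state. Bins will span ten seconds during the first minute and one minute thereafter. Each will undergo a Bonferroni-corrected one-sample test against 100%.

If suppression remains about equally deep throughout, we will compare intake with identically illuminated controls. If activity returns toward 100%, we will regard unchanged intake as inconclusive.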